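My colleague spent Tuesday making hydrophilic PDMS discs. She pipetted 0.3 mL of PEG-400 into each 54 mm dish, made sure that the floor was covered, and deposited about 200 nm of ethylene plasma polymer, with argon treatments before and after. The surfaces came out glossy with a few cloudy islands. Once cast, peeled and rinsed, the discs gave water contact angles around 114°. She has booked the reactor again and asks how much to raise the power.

She should keep the power and reduce the liquid. Her 0.3 mL, spread over 23 cm², stands about 130 μm deep, whereas transfer needs 20–30 μm. Full coverage seems sufficient because plasma acts only at the surface, but the skin must also carry the silicone. Its folds reach roughly 20–50 μm downward, so they probably find support in a shallow layer and break and sink in hers. That explanation has not been confirmed directly, but cloudy islands do indicate an incomplete skin, and 114° is what plain silicone gives.

For the next booking, she should weigh each dish after Ar/O2 activation and cover its floor with about 2.3 g of PEG. The dishes then drain under vacuum for an hour, tipped mouth downward at about 35°. A second weighing should show 50–78 mg left, and heavier dishes need more time. Liquid clinging to the walls counts toward that mass, so it makes the floor layer seem deeper.

Her existing plasma program should then give a continuous matte surface. She can confirm transfer by measuring several spots on each rinsed disc, expecting about 20° or less.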